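Could your control be getting the very thing you took away?

Users of cultured cells may find that blocking sphingosine kinase 1 does little at selective drug doses. One possible reason is that serum in the medium provides the lipid the enzyme normally makes, leaving the cells supplied anyway.

Users of reconstituted translation systems can leave out nucleoside diphosphate kinase and still detect its activity. It comes in as a contaminant of other ingredients, including a protein-folding helper that can retain it, for unknown reasons, through stringent purification.

Either way, a second source narrows the gap between having something and lacking it.

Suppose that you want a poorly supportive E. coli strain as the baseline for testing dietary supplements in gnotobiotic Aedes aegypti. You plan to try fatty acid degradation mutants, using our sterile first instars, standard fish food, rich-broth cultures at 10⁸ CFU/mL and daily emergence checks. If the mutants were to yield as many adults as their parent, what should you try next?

A baseline meant to be deficient is here receiving a generous addition of nourishing material. Whenever such an addition replaces what was removed, the deficiency disappears from view. Your mutation matches the blocked or omitted enzyme, while the inoculum matches the serum or contaminated ingredient. You could reject suitable strains, and a useful supplement would have little left to rescue.

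We advise changing the dose before ordering more mutants or measuring wings. A heavy inoculum hides this pathway's contribution, probably because the cells already contain metabolites that they would otherwise make from the diet. You cannot omit the bacteria as you might a dispensable reagent, but you can start with far fewer.

Retest washed mutants and parent at about 10³ CFU/mL, keeping a 10⁸ arm and equal food. Make sure the parent performs reliably, and plate water samples and fourth instars. Choose a mutant that yields fewer adults while proliferating and colonising normally, then test supplements at that low dose.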